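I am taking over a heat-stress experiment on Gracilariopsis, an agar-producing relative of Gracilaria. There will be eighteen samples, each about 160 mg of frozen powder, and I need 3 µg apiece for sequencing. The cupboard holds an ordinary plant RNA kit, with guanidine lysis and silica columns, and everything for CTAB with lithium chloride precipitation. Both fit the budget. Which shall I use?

The second feels safer, because it is built to deal with the substance that this material is famous for. But protection against a contaminant has a cost. Every added separation sheds some product, and a labile product also deteriorates while it waits. I should ask whether the hazard is really serious enough to cover that cost.

The hazard I imagine is agar blocking the column, and the cost is RNA lost over a long extraction and precipitation. I couldn't settle that from first principles, but agar producers are known to do well on columns. It is mainly browns that need CTAB, probably because of their phenolics and alginate. By playing safe I could leave most of my samples under 3 µg.

The ordinary kit is my choice, then. I expect roughly four times as much RNA or better, generally with higher integrity. I will vortex the still-frozen powder in lysis buffer, spin out the debris, load only clear supernatant with the prescribed ethanol, and include DNase. Since few species have been tested, three portions of spare powder go first, and should show sufficient yield and a 28S/18S ratio of at least 1.0.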